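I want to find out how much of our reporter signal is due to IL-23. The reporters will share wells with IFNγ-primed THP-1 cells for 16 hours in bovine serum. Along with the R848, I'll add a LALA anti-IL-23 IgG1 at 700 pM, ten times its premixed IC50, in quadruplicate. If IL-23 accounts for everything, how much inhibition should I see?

Your tenfold margin comes from a test where binding precedes exposure. Such margins can vanish when the target is made on the spot for hours, probably because newly released molecules reach nearby receptors before they are captured. Your THP-1 cells supply IL-23 in just this way, so plenty of signal will survive, and you might credit it to a second cytokine.

Expect only around half inhibition. A silenced antibody's IC50 rises about tenfold in this co-culture, putting 700 pM near the midpoint. Wild-type IgG1 keeps approximately its soluble potency, seemingly because binding to CD64 on the producers cancels the disadvantage. Titrate your LALA antibody through twelve threefold dilutions from 100 nM, alongside a matched isotype control. Estimate the IL-23 share from the plateau of inhibition, and choose any future single dose from that plateau.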